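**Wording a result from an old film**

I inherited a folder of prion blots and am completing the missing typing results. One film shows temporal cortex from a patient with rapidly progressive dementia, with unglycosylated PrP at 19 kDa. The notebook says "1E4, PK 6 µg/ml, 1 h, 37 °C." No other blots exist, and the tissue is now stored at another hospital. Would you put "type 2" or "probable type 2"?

**Best answer:** I would use neither. Write: "An unglycosylated 19 kDa band was detected with 1E4 after proteinase K at 6 µg/ml for one hour at 37 °C. The type is undetermined."

Surprisingly, too little enzyme can lower the apparent fragment size with this antibody. Type 1 can appear about 2 kDa below its usual position, exactly where type 2 runs, and so protease dose matters as much as band size. Protease-sensitive abnormal PrP can land there too. These patterns are sparsely documented, but your film cannot exclude them.

To get an answer, ask the other hospital for digests at 0, 5, 10, 25, 50 and 100 µg/ml, probed with both 1E4 and 3F4. They should interpret only doses above 25 µg/ml at which reference types 1 and 2 read correctly and non-CJD brain is blank.

A lasting 19 kDa band with both antibodies supports type 2, whereas a switch to 21 kDa supports type 1. Loss of signal with nothing on 3F4 calls for investigating protease-sensitive PrP^Sc.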